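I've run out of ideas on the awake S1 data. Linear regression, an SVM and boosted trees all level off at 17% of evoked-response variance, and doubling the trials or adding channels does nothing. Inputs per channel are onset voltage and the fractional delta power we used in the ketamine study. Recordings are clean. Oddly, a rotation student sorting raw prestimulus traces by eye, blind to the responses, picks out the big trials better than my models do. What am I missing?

Your delta band is probably discarding what the student sees. Three different models reaching the same ceiling points to the inputs. Fractional delta suits ketamine's large slow waves, but in awake S1 quiet and active states differ up to about 20 Hz. The ratio also discards absolute amplitude, and onset voltage cannot distinguish a rising phase from a falling one.

First tune the band on one channel near layer 4. From the preceding two seconds, divide power in a candidate band by 1 to 50 Hz power, trying several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Choose per recording by cross-validation within the training trials. Roughly 1 to 27 Hz is a reasonable start for mouse barrel cortex, though other preparations may differ.

Ask the student what they are looking at, and have them score a few hundred traces blind. If adding those scores improves held-out prediction, information is still missing. Then add log absolute power in roughly 1 to 5, 5 to 12, 12 to 30 and 30 to 80 Hz bands over the last second, plus the slope over the last 20 to 50 ms. For phase, use sine and cosine terms, allowing them to interact with amplitude. Compute everything from prestimulus samples only, because zero-phase filtering across onset leaks the response backward.

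If that falls short, give ridge regression or a small convolutional network the last 500 ms of raw trace, downsampled to about 200 Hz, without normalizing each trial. Whisking and pupil measurements are the next additions.

Compare the tuned band, delta and student on the same task, using held-out blocks of trials, since spotting the biggest responses is easier than predicting every amplitude. Report each model's score with its band, because 17% may only be the limit for your current inputs.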